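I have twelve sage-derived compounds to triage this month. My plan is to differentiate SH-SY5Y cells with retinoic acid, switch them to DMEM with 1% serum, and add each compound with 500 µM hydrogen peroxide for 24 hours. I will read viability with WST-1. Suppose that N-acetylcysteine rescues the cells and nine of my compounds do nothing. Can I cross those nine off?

I can't yet, because that rule would lose carnosic acid. In differentiated SH-SY5Y it looks inactive in low-serum DMEM but protects in Neurobasal/B27, where the same peroxide hits about twice as hard. N-acetylcysteine works in either, so its success wouldn't settle anything about my nine.

I'll rerun them in both media across several peroxide doses, alongside 5 µM carnosic acid, reading WST-1 and LDH leakage. Since I can't tell whether ingredients or injury severity matter, I'll compare the fraction of damage prevented at equally damaging doses. Anything that rescues in either medium stays on my list.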